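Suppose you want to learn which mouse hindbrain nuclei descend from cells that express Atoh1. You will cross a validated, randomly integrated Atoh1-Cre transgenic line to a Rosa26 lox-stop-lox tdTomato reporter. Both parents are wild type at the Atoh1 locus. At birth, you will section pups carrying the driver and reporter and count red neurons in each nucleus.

**When does a Cre experiment need Cre-negative fl/fl littermates?**

It needs them when a defect will be attributed to local deletion of a floxed gene. Such an allele can mimic a null without Cre, so their protein and phenotype must be examined.

**Does that concern apply to these pups?**

It does not. Atoh1 is unmodified, and the loxP sites flank only the reporter's stop cassette. There is no floxed Atoh1 allele to validate.

**How should you proceed?**

Confirm as usual that reporter-only pups lack labelling, then map and count the red neurons as planned.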